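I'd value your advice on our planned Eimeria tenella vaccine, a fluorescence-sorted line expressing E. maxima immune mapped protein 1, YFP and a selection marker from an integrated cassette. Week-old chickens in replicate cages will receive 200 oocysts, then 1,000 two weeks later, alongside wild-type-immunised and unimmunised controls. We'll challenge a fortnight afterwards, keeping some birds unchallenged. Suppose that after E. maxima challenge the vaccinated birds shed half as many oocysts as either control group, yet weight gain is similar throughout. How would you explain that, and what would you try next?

After being swallowed, the vaccine parasites excyst, invade the caecal epithelium and present the E. maxima protein during an ordinary E. tenella infection. The booster parasites meet a partly immune host and may be cleared early, while any that have lost cassette expression supply no foreign antigen. Both effects could limit protection, but neither would create an advantage over wild-type immunisation. That control also makes general gut stimulation an unlikely explanation, and YFP or the marker is unlikely to induce E. maxima immunity.

The challenge parasites then enter the mid-intestine, where responses to this single antigen probably stop some invasion or development. Survivors multiply enormously, so halved shedding represents modest protection. Whether that improves growth depends on the damage the challenge would otherwise cause. Here the unchallenged birds are informative: if their gain matches that of challenged, unimmunised birds, there was no growth loss to prevent. Small doses of E. maxima readily yield countable oocysts without depressing weight.

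The likeliest explanation is therefore partial, antigen-specific immunity against a subclinical challenge, with protection from disease still untested. The next step is to titrate the challenge until unimmunised birds lose weight gain, probably at roughly ten thousand oocysts or more, depending on strain. The trial can then be repeated with intestinal lesion scores around day six, weight gain and feed conversion. A separate low-dose arm should measure total shedding, because parasite crowding flattens oocyst output at high doses. An E. maxima-immunised group would show the achievable protection, and if the vaccine falls well short, adding a second antigen such as apical membrane antigen 1 is reasonable.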